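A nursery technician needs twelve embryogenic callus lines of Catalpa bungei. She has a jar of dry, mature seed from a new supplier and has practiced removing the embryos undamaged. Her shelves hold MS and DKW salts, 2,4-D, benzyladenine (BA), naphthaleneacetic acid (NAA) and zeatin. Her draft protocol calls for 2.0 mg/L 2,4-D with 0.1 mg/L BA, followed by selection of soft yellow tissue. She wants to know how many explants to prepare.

**Question 1. What must she change before working out numbers?**

She must replace the induction medium. Although 2,4-D suits many species, with so little cytokinin these embryos are likely to yield only brown callus that fails on subculture. She should use full-strength MS with 1.5 mg/L BA, 0.2 mg/L NAA, 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. The embryos go on whole, in the dark at 25°C. When the cotyledons, hypocotyl and plumule appear, she cultures them apart on that medium, scoring at 20 days and transferring every three weeks.

**Question 2. Suppose she gets hard green lumps. Should she throw them away?**

No, they are the source of her future lines, and selecting only soft yellow tissue would waste them. They go onto DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under a 16-hour photoperiod at about 50 µmol/m²/s. Pieces that become yellow-green and compact then go onto 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA for about 20 days. Ordinary MS serves about as well. What matters is leaving DKW, which prepares the callus but is not expected to make it embryogenic.

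**Question 3. How many explants does she need, and how firm is that number?**

She divides her target by the product of the three stage rates. If roughly half form green callus, half of those turn yellow-green, and one in six of those becomes embryogenic, the yield is about one in 24. Twelve lines therefore need around 300 explants, ignoring contamination and any splitting of callus.

The estimate is loose, because it rests on a single genotype. She should first try induction at 1.0, 1.5 and 2.0 mg/L BA, each with three replicates of about 27 explants, and count each callus color separately. If green rates are close, she should take the dose with less browning and verify that embryos follow.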